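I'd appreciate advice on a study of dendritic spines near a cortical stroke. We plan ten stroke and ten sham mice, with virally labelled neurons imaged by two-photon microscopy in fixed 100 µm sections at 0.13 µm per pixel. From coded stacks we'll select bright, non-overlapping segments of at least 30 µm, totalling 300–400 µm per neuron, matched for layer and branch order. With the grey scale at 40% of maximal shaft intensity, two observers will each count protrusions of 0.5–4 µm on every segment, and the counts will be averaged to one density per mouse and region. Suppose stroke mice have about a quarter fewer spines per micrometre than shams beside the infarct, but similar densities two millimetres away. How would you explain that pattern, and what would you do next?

Let's imagine that the 25% deficit turns out to be wrong, and work backwards to where it could have crept in. We might first suspect the observers, since they will disagree about faint protrusions. But both count every coded segment, so a stricter observer lowers both groups alike. To create this pattern, they would have to miss an extra quarter of the spines specifically beside infarcts. Personal counting habits won't plausibly do that.

Next we reach something that coding and agreement can't reveal, which is whether the spines were visible in the stack at all. We set the grey scale from the shaft, so a swollen, bright shaft could make thin spines look fainter to both observers. Again, about a quarter of the otherwise countable spines would have to vanish. With bright segments, fine sampling and thin sections, that is unlikely unless the dendrites are markedly beaded, which we would see in the images. Some thinning of spines could add to the deficit, but probably wouldn't account for it.

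One step earlier, we chose the segments. Bright, traceable stretches favour healthier surviving neurons, and matching for layer and branch order doesn't remove that preference. It probably operates here, but it would tend to understate the damage. It limits our claim to surviving dendrites without explaining away their lower density.

So we would read this as real, local net spine loss on surviving peri-infarct dendrites, most plausibly from reduced perfusion, excitotoxic injury and loss of inputs from the dead tissue. Similar densities two millimetres away argue against a cortex-wide effect, although turnover could still change there. Next, we would map density against distance from the infarct border at several times after stroke, recording shaft width and spine shape. We would then follow the same dendrites in vivo to separate increased elimination from reduced formation and see whether density recovers.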